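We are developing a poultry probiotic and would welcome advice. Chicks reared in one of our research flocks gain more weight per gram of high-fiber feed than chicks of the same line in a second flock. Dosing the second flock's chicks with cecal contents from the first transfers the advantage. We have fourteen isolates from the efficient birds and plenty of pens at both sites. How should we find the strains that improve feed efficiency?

Run the screen in chicks from the efficient flock, after removing their advantage with an antibiotic. Cecal contents deliver a complete food web, but one strain may depend on neighbors that the second flock, or germ-free chicks, cannot supply. Treated birds from the source flock may retain those neighbors.

First, pilot drugs and sequence droppings. You need one that abolishes the advantage, depletes your candidates and leaves part of the community. Antibiotics can themselves alter growth, so verify that efficiency stays down throughout a full assay after withdrawal.

Next, withdraw the drug and give each isolate to its own replicate pens daily for eight days before measuring efficiency. Keep untreated and antibiotic-only pens from that same flock, both dosed with saline. Divide each isolate's improvement over antibiotic-only birds by the gap between these controls to get the fraction restored.

Include treated pens given all fourteen strains, because the supporting evidence is slim and comes from mice.

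Finally, try the hits in the second flock. Failure there suggests that your product needs companion strains or better engraftment.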